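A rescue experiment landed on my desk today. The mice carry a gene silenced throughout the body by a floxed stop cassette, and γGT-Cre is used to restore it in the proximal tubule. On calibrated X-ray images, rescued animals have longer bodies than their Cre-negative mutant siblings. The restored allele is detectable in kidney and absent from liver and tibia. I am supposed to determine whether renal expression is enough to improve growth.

I must test the spine for the restored allele before anything else. γGT-Cre can act there despite a negative tibia, which belongs to a different embryonic lineage. If the gene was repaired in developing vertebrae or cord, the trunk might lengthen without help from the kidney.

I'll request separate vertebral and cord DNA from several rescued mice, plus intestine, endocrine tissue and ear. Ear will reveal germline recombination more reliably than tail, where activity could be regional. Meanwhile, I can score every image for vertebral wedging and fusion, start recording newborn tail shape, and compare genotypes.

I'll also measure tibias separately. Longer unrecombined tibias with improved minerals and hormones would support systemic rescue, although a local contribution could remain. A positive spine would make body length ambiguous. I would then map reporter labeling in embryos and adults, check expression in those cells, and attempt rescue with an independent tubule driver.

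I am extrapolating from thin evidence on one floxed gene, so our own tissue has to settle this.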